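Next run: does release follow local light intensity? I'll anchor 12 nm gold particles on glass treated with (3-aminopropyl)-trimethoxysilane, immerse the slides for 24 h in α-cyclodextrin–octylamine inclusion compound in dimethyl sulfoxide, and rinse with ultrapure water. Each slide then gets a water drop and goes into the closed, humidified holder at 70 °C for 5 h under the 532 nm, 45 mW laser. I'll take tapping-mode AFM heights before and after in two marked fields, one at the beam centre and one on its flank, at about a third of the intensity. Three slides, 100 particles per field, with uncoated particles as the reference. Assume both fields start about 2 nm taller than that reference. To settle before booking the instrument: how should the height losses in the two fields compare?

Expect about the same loss in both fields, probably most of the 2 nm, with no threefold difference.

The deciding question is whether hot water alone removes the coating. It is only a molecular layer or two, held noncovalently, and α-cyclodextrin is water-soluble, much more so when hot. The drop contains no free cyclodextrin and will stay far below saturation, while warming also weakens inclusion. Surviving a brief rinse says little about surviving five hours at 70 °C.

Both fields share that exposure. If both fall to the bare-particle height, any effect of intensity is hidden, and equal losses would say nothing about whether light matters. The uncoated reference supplies the baseline height but cannot identify the cause of loss.

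Don't book this version yet. First soak coated slides in the dark for five hours, at 70 °C and at room temperature, to find conditions in which the coating stays on. Then compare centre and flank under those conditions, adding an unilluminated field and earlier time points to compare rates.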